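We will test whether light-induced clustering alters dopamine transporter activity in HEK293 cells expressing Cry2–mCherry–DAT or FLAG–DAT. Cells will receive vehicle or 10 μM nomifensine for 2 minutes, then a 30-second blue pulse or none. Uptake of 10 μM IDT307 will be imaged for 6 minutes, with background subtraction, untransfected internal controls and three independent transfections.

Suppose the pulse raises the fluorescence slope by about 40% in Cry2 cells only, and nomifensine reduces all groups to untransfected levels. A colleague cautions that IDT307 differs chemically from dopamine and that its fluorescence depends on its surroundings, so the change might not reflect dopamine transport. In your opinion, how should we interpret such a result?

IDT307 enters cells through DAT and becomes fluorescent as it binds intracellular components, so its slope tracks uptake when the cell interior is comparable between groups. To mimic a 40% increase, the pulse would have to brighten the dye or open another entry route. The unchanged FLAG–DAT cells exclude a general light effect, nomifensine shows that entry requires DAT, and clustering a membrane protein is unlikely to alter dye brightness throughout the cell. The chemical difference from dopamine is shared by pulsed and unpulsed groups.

I would interpret the result as a real, Cry2-dependent increase in DAT transport activity, about 40% as measured with IDT307. Dopamine uptake probably rises too, although not necessarily by the same percentage.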